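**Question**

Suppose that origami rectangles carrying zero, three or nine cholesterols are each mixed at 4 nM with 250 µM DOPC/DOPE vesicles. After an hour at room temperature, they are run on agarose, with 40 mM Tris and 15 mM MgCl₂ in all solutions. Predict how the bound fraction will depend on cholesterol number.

**Model answer**

Every lane shares a stabiliser in enormous excess, and at that abundance weak effects become substantial. Similarly, ordinary buffer ions can expand a disordered protein before mass spectrometry by masking its internal attractions.

Magnesium can link DNA to zwitterionic lipids. Binding should rise with cholesterol number, but even bare rectangles may shift, flattening the trend and exaggerating anchoring. Published experience is mixed, so that lane needs checking.

Supplementary NaCl is unreliable because it disperses in the wells. I would exchange the rectangles into magnesium-free 50 mM HEPES, 500 mM NaCl, pH 7.6, confirm folding microscopically, and prepare vesicles to match. The gel and running buffer would be ice-cold 0.5× TAE without magnesium. Bare rectangles must remain unshifted before I attribute binding to cholesterol.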